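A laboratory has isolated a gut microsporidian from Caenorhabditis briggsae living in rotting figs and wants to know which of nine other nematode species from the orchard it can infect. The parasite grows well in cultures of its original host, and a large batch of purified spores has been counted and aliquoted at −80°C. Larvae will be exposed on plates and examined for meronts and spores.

Most people would thaw an aliquot for each species and trust the negatives whenever C. briggsae became infected. However, storage at −80°C can erase a preparation's ability to infect a marginal host while leaving it able to infect a permissive one. The control passes, and the host range comes out too narrow.

Instead, time larvae to be ready on purification day. Purify spores from live cultures, filter out worms and eggs, count, and plate that day without freezing. Give every species equal doses, using at least two strains each, and include a higher dose, C. briggsae, and spore-free controls. Score at about 72 hours at 23°C and recheck negatives at 120 hours. Run perhaps three rounds, purifying anew each time.

Positives from the frozen batch count, but its negatives must be repeated with fresh spores. Evidence for the storage effect is thin, so this is a precaution. To check your own stock, test one preparation at identical doses before and after storage, including the least susceptible strain that fresh spores infect.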